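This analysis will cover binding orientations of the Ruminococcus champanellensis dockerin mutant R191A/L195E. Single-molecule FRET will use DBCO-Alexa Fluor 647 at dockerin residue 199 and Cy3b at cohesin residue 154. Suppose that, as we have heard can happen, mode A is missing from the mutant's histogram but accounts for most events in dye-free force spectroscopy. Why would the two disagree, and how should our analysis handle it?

We will attribute at least part of the disagreement to the acceptor label, which selectively disfavors mode A in this mutant, even from the C terminus. Whether the fluorophore or its linkage is responsible remains unsettled. Short pulling contacts may also capture a population unlike that in solution.

To isolate the label's contribution, we will pull labeled and unlabeled mutant with identical buffer and contact time, then subtract the labeled mode A fraction from the unlabeled one. Wild type will confirm that mode A is detectable. If the unlabeled mutant retains it, we will reject the knockout designation.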